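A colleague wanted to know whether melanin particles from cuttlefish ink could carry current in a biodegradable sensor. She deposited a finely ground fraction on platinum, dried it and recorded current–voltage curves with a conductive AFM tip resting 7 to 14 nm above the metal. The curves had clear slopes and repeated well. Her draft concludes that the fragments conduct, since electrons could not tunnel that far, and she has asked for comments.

Even insulating particles can show current at tip heights up to about 20 nm, because of leakage that survives drying and repeats well. Her conclusion is therefore premature. Some laboratories find a much shorter reach, so she must measure her own.

She should sweep vaterite and gold particles spanning her sample's heights, keeping substrate, tip type and settings unchanged, and plot near-zero-bias slope against contact height. Only melanin points above the height where vaterite falls to noise while gold stays high count. If none qualify, she should report current indistinguishable from leakage.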